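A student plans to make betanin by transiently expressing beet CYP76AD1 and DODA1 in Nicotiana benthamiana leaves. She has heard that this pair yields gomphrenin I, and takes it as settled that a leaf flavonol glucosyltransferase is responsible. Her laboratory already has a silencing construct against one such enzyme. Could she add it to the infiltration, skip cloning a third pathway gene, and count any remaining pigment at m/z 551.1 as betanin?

The shortcut rests on an unproven cause. The two genes do give a small amount of betacyanin that is mainly gomphrenin I, the 6-O-glucoside of betanidin, with traces of betanin at most. A host enzyme probably places the glucose at position 6. It might be a flavonol glucosyltransferase acting on betanidin, but it might instead be an enzyme acting on the precursor cyclo-DOPA. The silencing construct could therefore have the wrong target. Even with the right target, removing one activity does not supply the 5-O-glucosylation that betanin requires.

Nor would her measurement reveal a failure. Both isomers give [M+H]+ at m/z 551.1 and absorb maximally at 538 nm, so any remaining gomphrenin I would be counted as betanin.

The following procedure works under either explanation.

1. Add the betanidin 5-O-glucosyltransferase Db5GT to the two beet genes. This is the step that determines the product.
2. Using 35S-driven constructs and Agrobacterium cultures diluted to OD600 0.2, infiltrate the three-gene mix and the two-gene mix separately.
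3. Extract both and run them beside betanin and gomphrenin I standards. Use an RP18 column at 0.6 ml/min, with 2–22% acetonitrile in 0.1% formic acid over 20 minutes.
4. Assign each peak by retention time, together with mass and absorbance. The main three-gene betacyanin should match betanin, and the much smaller two-gene peak should match gomphrenin I.
5. If the two-gene peak appears to match betanin, confirm that the column separates the standards before accepting the assignment.

With Db5GT, betanin is the main betacyanin and usually the only one. The student should leave the silencing construct in the freezer and clone Db5GT.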